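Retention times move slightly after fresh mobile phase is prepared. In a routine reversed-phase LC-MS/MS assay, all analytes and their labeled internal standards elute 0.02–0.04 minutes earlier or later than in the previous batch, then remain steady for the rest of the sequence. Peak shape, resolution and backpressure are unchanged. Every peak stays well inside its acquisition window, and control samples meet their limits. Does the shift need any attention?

No, a shift of 0.02–0.04 minutes with fresh mobile phase is normal, and you can carry on running and reporting.

Each preparation differs very slightly in organic content, additive concentration or pH, which is enough to move peaks by a second or two. Your analytes and their labeled internal standards move together, so relative retention and quantitation are preserved. The shift also goes in either direction and then holds steady, which fits ordinary preparation differences rather than a deteriorating column or a pump fault.

Keep judging retention against the standards in the same batch. If the processing software uses a fixed expected time, update it from that batch's calibrators where your procedure allows, or reference each analyte to its internal standard. There's no need to remake the mobile phase or alter the acquisition windows.

It helps to record the mobile phase preparation date and one internal standard's retention time with each batch, so that you know your usual range. I'd look further only if retention began drifting within a sequence, kept moving the same way over successive batches, approached a window edge or your method's tolerance, or came with changes in pressure, peak shape or control results. In that event, start with freshly made mobile phase, a thorough purge and about ten column volumes of equilibration, then check for leaks and confirm the column temperature.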